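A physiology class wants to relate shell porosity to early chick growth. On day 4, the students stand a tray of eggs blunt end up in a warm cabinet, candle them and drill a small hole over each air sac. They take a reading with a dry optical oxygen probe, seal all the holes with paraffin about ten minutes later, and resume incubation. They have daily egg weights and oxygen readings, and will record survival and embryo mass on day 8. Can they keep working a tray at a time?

Survival and growth records from drilled eggs arise from the embryo's own condition together with whatever the procedure exposes it to. At day 4, the yolk turns so that the embryo lies uppermost. Standing the egg blunt end up therefore brings the embryo directly below the air sac.

If DMSO has been placed there, local exposure should grow with both the solvent concentration and the time spent upright. With the dose fixed, time is what the operator can cut. From this follows the practice of sealing each dosed egg and laying it horizontally before starting another. The mechanism is unproven, but it fits reports that a few minutes of standing increases mortality.

In this class, only a dry probe enters the air sac. The solvent concentration is zero, so ten minutes upright produces no solvent exposure, and the reason for hurrying each egg onto its side disappears. The students can measure the whole tray and then seal it, taking the usual care over warmth, cleanliness and intact membranes, and analyse growth as planned.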